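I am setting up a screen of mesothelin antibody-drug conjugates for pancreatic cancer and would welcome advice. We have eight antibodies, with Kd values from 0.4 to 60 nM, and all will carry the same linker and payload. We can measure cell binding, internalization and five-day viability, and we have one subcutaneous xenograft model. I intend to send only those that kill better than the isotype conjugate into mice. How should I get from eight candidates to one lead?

Test your viability cutoff before it eliminates anything. Among pyrrolobenzodiazepine conjugates against the liver cancer antigen GPC3, a moderate, fast-dissociating binder resembles isotype in culture and still gives the best low-dose tumor control. Background killing likely masks its selectivity on the plate. Tighter binders remain close to vessels and disappear from blood earlier, presumably through capture and clearance by the target. Your mesothelin panel could reverse in the same way.

1. Run all three assays. Identify the strongest killer and, among any that fail your cutoff, a moderate binder that binds specifically and internalizes.

2. Prepare those two and the isotype conjugate with matched drug loading, and dose them equimolarly in your xenograft model, so that each delivers the same amount of payload to the animal.

3. Use a fully active dose and roughly one third of it. Go lower if the candidates tie. This step matters most, because you need a dose at which the strongest killer only partly controls tumors. Where everything works, you cannot see which works best.

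4. Measure tumors for six to seven weeks. Regrowth can take a month to show.

5. If you compare exposure, collect blood for three weeks or more, since the curves can overlap throughout week one.

6. Assess tolerability separately. The conjugate with the best efficacy can still be too toxic.

If the rejected candidate beats isotype and equals or outlasts the strongest killer at that partly effective dose, abandon the cutoff. Try advancing everything that binds specifically and internalizes, with no ranking on either measurement, and do not assume that the weakest binder is best. If the strongest killer wins, keep it as your front-runner.

Hold a moderate binder on the shortlist until this comparison is finished, then name as lead the tolerable conjugate with the most lasting low-dose control.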